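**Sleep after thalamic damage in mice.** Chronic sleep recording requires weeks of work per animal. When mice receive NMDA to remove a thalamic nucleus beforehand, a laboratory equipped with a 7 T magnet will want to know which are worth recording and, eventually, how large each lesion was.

Start with a T2-weighted scan at one hour. In rats, successful infusions are then conspicuously bright, with the signal at its widest, while vehicle and failed infusions show little. This identifies successes but exaggerates their size about fivefold. Obtain final volume by multiplying summed NeuN-negative areas by section interval, because glial staining hides around half the lesion in low-power cresyl violet tracing, and more months later. Findings vary among laboratories and may not transfer to mice, so first check timing and cutoff against histology in NMDA and vehicle animals.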